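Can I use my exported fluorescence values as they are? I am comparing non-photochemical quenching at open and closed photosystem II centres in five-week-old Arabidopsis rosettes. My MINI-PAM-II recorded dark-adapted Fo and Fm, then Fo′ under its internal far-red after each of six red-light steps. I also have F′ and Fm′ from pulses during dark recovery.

Check the instrument first. Its far-red can strengthen the measuring light, raising Fo′ enough to hide much of the small drop from Fo.

Measure an inert fluorescent standard at your settings, calculate g = far-red-on signal/far-red-off signal, and divide all far-red readings by g. Subtract photosystem I fluorescence throughout (try around 30% of Fo), then calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo.

For confirmation, regress Fm/F′ − 1 on Fm/Fm′ − 1 for each leaf, using points with reopened centres. These nearly simultaneous pairs give a slope that should match your open-to-closed NPQ ratio.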